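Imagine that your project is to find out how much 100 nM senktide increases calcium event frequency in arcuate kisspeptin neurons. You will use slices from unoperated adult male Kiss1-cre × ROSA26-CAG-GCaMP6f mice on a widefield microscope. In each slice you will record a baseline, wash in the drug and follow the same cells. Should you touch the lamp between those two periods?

No, leave it alone. You would think about changing the light if you were comparing slices from intact and gonadectomized animals, because removing the gonads makes these neurons several times brighter at rest. But look at what is being compared here. Every mouse is unoperated, and each cell is its own control. Turning the lamp down midway would only change how easily you detect events, just as the drug arrives. So choose a level that shows the baseline clearly and leaves space for the response, and hold it to the last frame.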